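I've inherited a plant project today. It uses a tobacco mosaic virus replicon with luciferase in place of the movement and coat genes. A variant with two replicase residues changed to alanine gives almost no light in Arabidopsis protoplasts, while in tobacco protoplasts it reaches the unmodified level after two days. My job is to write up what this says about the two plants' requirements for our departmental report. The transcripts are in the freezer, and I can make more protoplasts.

What do I actually know about the RNA in those tobacco cells? I only know what went in. An error-prone replicase could regenerate wildtype, which could then dominate without leaving its protoplast. Both plants might need these residues. Evidence for such takeover is thin and I cannot assume it happens here, so I need to look.

I'll harvest at 4, 12, 24 and 48 hours, measuring light and extracting RNA together. After DNase, I'll amplify the altered region from those extracts and the frozen transcript, with a control omitting reverse transcriptase. I need RNA well above a polymerase-dead sample, or I could just be sequencing leftovers.

Then I'll read the chromatograms myself, taking the wildtype peak as a proportion of all peak heights at each edited base. An upward trend would mean that tobacco also penalizes the alanines. Since restoring both takes several base changes, I'd suspect stray wildtype too and repeat with a newly verified clone.

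I'll write that tobacco tolerates the variant only if overlapping amplicons show no changes anywhere and its early curve follows wildtype.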